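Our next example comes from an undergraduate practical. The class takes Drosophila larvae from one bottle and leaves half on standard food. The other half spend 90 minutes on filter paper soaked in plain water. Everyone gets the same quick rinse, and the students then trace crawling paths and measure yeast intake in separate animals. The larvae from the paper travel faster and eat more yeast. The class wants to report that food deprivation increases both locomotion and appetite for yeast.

Should we let them? Ask first what the animals were sitting on. When larvae are deprived of protein on 20% sucrose, the solution also draws water from them. They come off it drinking about twice as much, and a quarter of an hour on water settles their crawling without any protein. In that design, you must give water back and measure again before you blame hunger for the movement.

But these larvae sat on paper wet with plain water. There was no concentrated solute, and they could drink throughout. Thirst does not explain their speed, and a water recovery step would simply continue the treatment they already had.

So we carry on with the ordinary analysis. Divide path length by time, average within each dish, and compare deprived dishes with fed ones, giving the difference and its confidence interval. Do the same for yeast intake. The class's reading is right. Keep their phrase "food deprivation," since they removed every nutrient together. If they want to show that the change is reversible, 15 minutes back on food should restore normal crawling.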